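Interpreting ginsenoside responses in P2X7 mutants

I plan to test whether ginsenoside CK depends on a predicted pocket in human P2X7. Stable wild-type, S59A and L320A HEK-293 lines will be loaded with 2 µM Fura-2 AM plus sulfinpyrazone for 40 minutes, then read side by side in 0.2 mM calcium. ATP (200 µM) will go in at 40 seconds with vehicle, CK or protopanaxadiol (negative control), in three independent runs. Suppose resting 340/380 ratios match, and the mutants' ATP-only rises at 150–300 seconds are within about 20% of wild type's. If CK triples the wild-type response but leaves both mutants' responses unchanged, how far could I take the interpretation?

A mutant can lose potentiation simply because it is poorly expressed or barely functional. Here, both mutants give ATP responses within about 20% of wild type from matching baselines, so they reach the surface and open. Differences of that size are small beside the loss of a threefold effect.

A ceiling could also hide potentiation. Dye saturation is not a credible explanation, because wild-type cells start from a similar signal and still report three times the rise. The receptors should have room to respond too, since 200 µM ATP is normally submaximal at human P2X7. Both mutants would need increased ATP sensitivity, offset almost exactly by lower capacity, to look normal while already fully activated, which is an unlikely coincidence. An effect of CK on calcium handling in general should appear in all three lines, and an inactive protopanaxadiol control would further argue against a nonspecific membrane effect.

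Calcium measurements do not distinguish a residue that contacts CK from one that transmits the effect of binding to the gate, although two mutations chosen in advance from the same predicted site make the pocket the simplest explanation.

You could therefore conclude that S59A and L320A each abolish CK potentiation under these conditions while largely preserving activation by ATP. That is good functional evidence that CK acts through the predicted pocket, though it stops short of demonstrating direct binding.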